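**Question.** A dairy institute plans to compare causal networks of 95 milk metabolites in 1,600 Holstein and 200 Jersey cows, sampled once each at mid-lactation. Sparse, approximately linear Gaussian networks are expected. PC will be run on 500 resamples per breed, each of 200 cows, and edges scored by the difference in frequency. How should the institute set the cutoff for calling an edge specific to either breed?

**Model answer.** A cutoff can only divide the ranking it is given, and this ranking restricts the larger sample to the size of the smaller whichever way the comparison runs.

Such a restriction has two effects, since the power to detect a dependency grows with sample size. Weak edges common to both groups stop appearing unique to the larger, and edges truly unique to it fade. Across networks of this kind, the second effect usually dominates.

Holstein-only edges will accordingly slide towards the background. A strict cutoff will miss them, while a lenient one will admit noise with them. Jersey-only edges suffer no such penalty, because the Jersey resamples are already as large as that sample allows.

The institute therefore needs two scores, each with its own cutoff. It should bootstrap Jerseys at 200, bootstrap Holsteins at 1,600, and separately subsample Holsteins to 200 without replacement. Running this whole procedure on simulated network pairs, with these sample sizes and plausible densities and effects, lets it choose each cutoff, for example by maximising F1. The Holstein cutoff then applies to full-size Holstein frequency minus Jersey frequency, with the calls treated as candidates because some weak shared edges will pass. The Jersey cutoff applies to Jersey frequency minus subsampled Holstein frequency, the direction in which matching generally equals or improves AUROC.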